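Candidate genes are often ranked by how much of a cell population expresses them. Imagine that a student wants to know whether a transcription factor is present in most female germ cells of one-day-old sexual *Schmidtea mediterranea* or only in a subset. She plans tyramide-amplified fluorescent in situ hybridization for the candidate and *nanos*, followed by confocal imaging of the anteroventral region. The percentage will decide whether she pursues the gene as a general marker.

The customary calculation divides cells carrying both signals by all *nanos*-positive cells, but that denominator is probably dominated by cells other than germ cells. Here about six in ten lack detectable *piwi-1*, which germ cells and neoblasts express. A gene present in every *nanos*/*piwi-1* double-positive cell and none of the others would score only around 40%.

The student should add *piwi-1* and measure its overlap with *nanos* in several hatchlings of the same age, reading each channel separately. The germline marker *klf4l* is no substitute, because it leaves out almost half of the female double positives.

Her next move depends on that check. If neoblasts at the same depth stain poorly for *piwi-1*, she must repair the stain. If they stain well and overlap is nearly complete, her original denominator will serve. If they stain well and the expected large gap appears, she should first try this calculation:

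Percentage = 100 × cells positive for all three probes ÷ cells positive for *nanos* and *piwi-1*.

She should then judge the candidate on that percentage and report its expression in the unidentified *nanos*-only cells separately.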